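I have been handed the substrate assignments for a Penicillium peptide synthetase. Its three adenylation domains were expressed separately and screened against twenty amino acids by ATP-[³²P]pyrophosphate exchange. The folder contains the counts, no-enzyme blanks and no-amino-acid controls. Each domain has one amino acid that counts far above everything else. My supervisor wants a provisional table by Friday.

Do I need more bench work? Exchange depends on adenylation running backwards, so a working domain can look dead if its reaction is effectively irreversible. Had any domain been silent, I would rescreen it by hydroxylamine trapping, which needs only the forward reaction. But all three have clear profiles, so these counts will do.

I will subtract each substrate's blank, calculate 100 × net signal / highest net signal within each domain, and enter the strongest substrate. Showing the no-amino-acid control alongside it will make the margin plain.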